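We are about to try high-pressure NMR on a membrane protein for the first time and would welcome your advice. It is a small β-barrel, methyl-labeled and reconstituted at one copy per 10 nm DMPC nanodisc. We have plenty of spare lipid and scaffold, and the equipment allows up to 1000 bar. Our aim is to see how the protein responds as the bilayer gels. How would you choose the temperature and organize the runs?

Begin near 25 °C. A pure DMPC diagram would steer you warmer, but your protein can delay gelation by 600–650 bar, as though the lipid melted 10 °C lower.

Between 25 and 35 °C, estimate the midpoint as 60 bar/°C × (T − 25 °C) plus that offset. This places it around 600 bar at 25 °C, whereas at 35 °C it would be beyond your reach.

The figures rest on a single protein and disc size, and your offset could differ even in sign. Make empty discs from your spare material and collect proton spectra of both preparations at 100 bar intervals, after 15 minutes of settling. Find each sigmoidal drop in acyl-chain intensity. Cool if the signals remain strong throughout, and warm if they are weak from the outset. A real transition should move upward in pressure with warming and vanish in a low-melting unsaturated lipid.

Use only the loaded curve to interpret your methyl spectra, checking for second peaks wherever intensity falls. Above its midpoint, report gelled outer lipids, with two inner shells that probably stay fluid-like according to simulations.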